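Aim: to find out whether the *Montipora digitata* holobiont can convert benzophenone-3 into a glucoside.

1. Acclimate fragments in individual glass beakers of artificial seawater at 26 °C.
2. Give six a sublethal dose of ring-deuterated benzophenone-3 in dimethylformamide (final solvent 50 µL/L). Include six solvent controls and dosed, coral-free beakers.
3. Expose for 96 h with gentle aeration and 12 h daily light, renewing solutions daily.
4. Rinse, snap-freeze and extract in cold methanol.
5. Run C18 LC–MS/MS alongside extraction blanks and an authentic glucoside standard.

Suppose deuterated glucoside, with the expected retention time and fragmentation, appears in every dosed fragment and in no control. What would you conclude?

We have a labelled product in every dosed fragment, so let's ask how it could get there without biological conversion. A natural coral metabolite or earlier sunscreen exposure would not supply the deuterium pattern, and the solvent controls are negative. Ring deuterium should also survive seawater and cold methanol well. Any loss of label would weaken the signal rather than create it.

Could the glucoside be an impurity in the dose, or form in illuminated seawater? The dosed, coral-free beakers argue against both, and the extraction blanks argue against laboratory contamination. Formation during extraction is unlikely too, because glucosylation ordinarily needs an activated sugar and a working enzyme, and snap-freezing followed by cold methanol suppresses that chemistry.

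Then we consider identity. Fragmentation alone might tell us only that a hexose is attached, but agreement in retention time with the authentic standard makes the glucoside assignment much stronger. An adduct formed in the ion source would elute with the parent compound, which should be retained considerably longer on C18.

The remaining question is which organism does the work. The coral, its algae and its associated microbes are all candidates, and a whole-fragment extract cannot distinguish them. That would matter for a claim about coral enzymes, but our aim concerns the holobiont, which includes them all. Likewise, adsorption to glass or a falling concentration between renewals could bias a rate estimate, but could not produce a labelled conjugate.

We would conclude, with high confidence, that the *Montipora digitata* holobiont can convert benzophenone-3 into its glucoside under these conditions. The risk of an artefact is small, and we would go ahead with the design as planned.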